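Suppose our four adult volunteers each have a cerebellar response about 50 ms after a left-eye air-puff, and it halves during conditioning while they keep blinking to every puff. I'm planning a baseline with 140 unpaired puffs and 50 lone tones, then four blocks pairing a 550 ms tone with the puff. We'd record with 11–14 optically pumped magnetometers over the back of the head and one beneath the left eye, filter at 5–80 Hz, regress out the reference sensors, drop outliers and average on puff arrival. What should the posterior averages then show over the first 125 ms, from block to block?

My first comparison is between the cerebellar field and the blink field at the back of the head. As rough estimates, I would put the evoked response at a few hundred femtotesla and the blink at ten or so picotesla a few centimetres from the eye. The posterior sensors are about six to eight times farther away, so a falloff between inverse square and inverse cube leaves tens of femtotesla, or a few hundred at the pessimistic end. That could be visible, but to hide the halving it would have to rival the brain signal at 50 ms. The large lid and eye movement field generally peaks later, and the 5 Hz high-pass removes much of it. Eyelid muscle activity starts early enough, but much of it lies above 80 Hz or cancels on averaging. Since the volunteers keep blinking, the eye sensor also lets me check whether the posterior peak has its own timing and trend.

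I also wonder whether pairing adds something to the window. If the puff arrives near the end of the tone, the auditory onset response is several hundred milliseconds old, and anticipatory blinks are mostly slow and loosely timed. A tone-offset response could touch the later part of the window, but it should be weak at these sensors, and the lone tones will show its size. Meanwhile, a cerebellar deflection a few tens of milliseconds wide sits comfortably within the passband, and the same filter in every block preserves the amplitude ratio.

I therefore expect a posterior deflection peaking near 50 ms, with polarity depending on sensor position, that is largest at baseline and falls to about half across the paired blocks at much the same latency. The decline need not come in four equal steps, and much of it may occur early. The eye channel should continue to show a blink to every puff.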